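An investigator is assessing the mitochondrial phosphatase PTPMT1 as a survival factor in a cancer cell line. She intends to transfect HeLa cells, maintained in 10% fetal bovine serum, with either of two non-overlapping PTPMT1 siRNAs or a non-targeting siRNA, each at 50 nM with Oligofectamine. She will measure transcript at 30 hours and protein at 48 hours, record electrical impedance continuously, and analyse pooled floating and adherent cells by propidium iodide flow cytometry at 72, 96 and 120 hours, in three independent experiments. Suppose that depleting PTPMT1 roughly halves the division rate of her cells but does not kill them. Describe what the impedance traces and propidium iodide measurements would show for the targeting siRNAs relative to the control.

Impedance rises as adherent cells cover the electrodes and falls when they die and detach. Propidium iodide enters unfixed cells only when their membranes fail, and pooling floating with adherent cells ensures that dead ones are counted.

Transfection and five days of culture could themselves slow growth or kill some cells. However, Oligofectamine with 50 nM siRNA is usually well tolerated by HeLa cells, and the non-targeting control receives the same treatment, so this modest shared burden would neither create nor conceal a twofold difference in division rate.

The traces should therefore overlap initially, then separate at roughly 48 hours as the protein is depleted. The control will climb steeply and plateau at confluence. Both PTPMT1 traces will keep rising more slowly, with about twice the doubling time and no sustained fall. Propidium iodide-positive fractions will remain low and similar to the control at 72, 96 and 120 hours, roughly 5–10%, perhaps edging up late in crowded wells. Together, these results indicate slower proliferation with survival intact.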